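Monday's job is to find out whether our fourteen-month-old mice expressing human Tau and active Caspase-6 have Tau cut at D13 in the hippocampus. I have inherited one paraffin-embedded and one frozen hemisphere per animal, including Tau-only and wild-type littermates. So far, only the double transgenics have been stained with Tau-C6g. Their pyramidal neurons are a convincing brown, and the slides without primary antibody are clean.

Those slides cannot settle it. In paraffin sections, Tau-C6g also stains wild-type brain, although mouse Tau lacks its epitope. An unknown target could explain all my signal, and omitting the primary says nothing about what the primary binds.

I need a denaturing western blot of the frozen halves, where I can check size against a known product. For that standard, I will digest about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, saving some undigested. I will also digest heat-cleared lysate containing human Tau. These go beside about 20 µg of RIPA lysate from each genotype. I will probe overnight at 4°C at a dilution that sees only the cut standard, then use a light-chain-specific secondary.

A Tau-sized band counts if wild-type brain and intact recombinant Tau lack it. Blaming Caspase-6 also requires more signal than in Tau-only mice. An empty lane stays inconclusive, especially if my brain digest is blank too. The antibody can miss cleaved brain Tau, and detection in vivo is unproven.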